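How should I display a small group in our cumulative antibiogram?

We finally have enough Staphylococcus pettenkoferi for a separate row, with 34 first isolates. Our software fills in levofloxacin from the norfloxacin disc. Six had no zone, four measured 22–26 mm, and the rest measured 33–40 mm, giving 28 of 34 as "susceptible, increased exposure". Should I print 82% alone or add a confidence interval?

Add an interval, but settle the numerator first. This species typically gives about 36 mm, and levofloxacin-resistant isolates can reach 22–25 mm, easily clearing the 17 mm cutoff your software uses. Your four middle readings are therefore unresolved. Retrieve those isolates, measure their levofloxacin minimum inhibitory concentrations, and count confirmed values above 1 mg/L as resistant (EUCAST version 15). Your figure could drop to 24 of 34, or 71%. The evidence is too slight to call them resistant from diameter alone, so list any you cannot retest as "not determined".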